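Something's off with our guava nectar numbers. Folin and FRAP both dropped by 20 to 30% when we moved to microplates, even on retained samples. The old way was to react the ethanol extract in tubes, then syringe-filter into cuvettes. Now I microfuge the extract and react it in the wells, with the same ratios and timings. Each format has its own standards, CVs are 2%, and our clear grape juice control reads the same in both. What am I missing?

You've probably changed what gets to react. Previously, fine guava pulp stayed in during colour development, so phenolics bound to it contributed before you filtered. Now you spin them out first. That would lower both assays while leaving standards and clear grape juice unchanged.

Split one fresh extract three ways and read everything on one plate, with matching standards and sample blanks:

1. React it unspun in a tube, then filter, as before.
2. Spin it first, react in a tube, then filter.
3. Spin it first and react in the wells.

If the first is high and the other two agree, it's the solids. Reacting the resuspended pellet should recover roughly the missing amount. To match your historical figures, react well-mixed extract in microtubes or a deep-well block, then spin or filter and transfer 200 µL for reading. Keep the total time unchanged, especially for FRAP. Alternatively, keep the new method, call it the soluble fraction and reset your limits. Avoid a correction factor, since pulp content varies.

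If only the third is low, improve mixing in the wells and check their temperature. If all three agree, suspect ascorbate loss in retained samples or waiting extracts, since guava is rich in it and both assays respond. Compare an extract immediately and after your usual delay, and if it drops, keep extracts cold and assay promptly.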